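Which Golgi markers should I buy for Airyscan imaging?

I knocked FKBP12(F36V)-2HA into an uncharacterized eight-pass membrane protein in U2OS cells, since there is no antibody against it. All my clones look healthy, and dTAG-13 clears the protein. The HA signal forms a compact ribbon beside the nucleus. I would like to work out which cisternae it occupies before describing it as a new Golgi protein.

Best answer: The usual move is to co-stain this line, but that only locates the fusion. A degron may stall most of a membrane protein in transit while enough arrives to sustain growth, and every clone would repeat the error. First knock in 2HA alone at the same site. Stain both lines with Golgi, endoplasmic reticulum and other organelle markers, and compare the fraction of background-subtracted HA signal in each compartment. If they differ, provisionally favor 2HA and verify with another tag position. The evidence comes from one auxin-degron fusion, so your comparison will show whether dTAG behaves similarly.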